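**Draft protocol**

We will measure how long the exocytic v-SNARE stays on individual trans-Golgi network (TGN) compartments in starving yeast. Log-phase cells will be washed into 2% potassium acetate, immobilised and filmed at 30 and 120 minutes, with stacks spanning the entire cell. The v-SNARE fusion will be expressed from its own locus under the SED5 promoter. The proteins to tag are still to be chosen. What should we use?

**Comments**

Spots drifting out of focus often masquerade as departures, but full-depth stacks deal with that.

The open choice requires one protein to speak for a redundant pair, and another for an organelle, in a changed physiological state. Redundancy doesn't ensure matching localisation, and a loosely attached marker can leave when its membrane changes. Either can make an occupied compartment look empty.

Here, picking Snc1 would yield almost no tracks, suggesting that the v-SNARE barely visits the TGN. A PI4P sensor or clathrin would lose the compartment itself, since starvation releases both. At this expression level, GFP-Snc1 goes diffuse in over 95% of starved cells, whereas GFP-Snc2 remains bright on the remodelled TGN, a difference with no known cause. Please add these steps:

1. Tag Snc2 with one N-terminal GFP. Avoid its mCherry fusion, which is dim.
2. Mark the TGN with the integral membrane protein Drs2, bearing three C-terminal mCherry copies. N-terminally tagged Tlg2 also works, but arrives and leaves earlier.
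3. Score cells with foci in each channel, and then confirm overlap.
4. Collect stacks about every ten seconds at both time points.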